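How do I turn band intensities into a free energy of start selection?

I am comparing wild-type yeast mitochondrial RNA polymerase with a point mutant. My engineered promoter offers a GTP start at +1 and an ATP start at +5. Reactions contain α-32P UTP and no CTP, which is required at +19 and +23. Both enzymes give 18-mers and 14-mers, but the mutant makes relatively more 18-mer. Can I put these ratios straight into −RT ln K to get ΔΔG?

You could end up reporting a difference in stopping as a difference in start preference. RNA from +5 can pass +19 through misincorporation or contaminating CTP, then stop at a length of 23 − 5 = 18. A more error-prone mutant would appear to favor +1 even if it never started there. Work through the following for each enzyme.

1. Tabulate stop position minus start position for the first few stops. Yours begin with 18 and 22 from +1, and 14 and 18 from +5.

2. Add a lane with all four nucleotides. Short bands unaffected by omission are probably abortive. Anything above 18 in the omission lane shows leakage, but seeing nothing there does not rule it out.

3. Run separate γ-32P ATP and γ-32P GTP reactions without phosphatase treatment, with inactive-enzyme controls for kinase activity. These labels mark only 5′ ends, so ATP label in the 18-mer identifies read-through. This is the decisive measurement, because GTP label there cannot show that the band is pure.

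4. Take r as the 18-mer/14-mer signal ratio with γ-ATP. In an otherwise identical body-labeled reaction, divide the 14-mer signal by its number of labeled phosphates to get S. Downstream RNA is D = S(1 + r). Upstream RNA is U = (L − rSn)/m, where L is the 18-mer signal, and n and m count labeled phosphates in the read-through and upstream 18-mers. The upstream share is U/(U + D), assuming similar turnover and negligible further read-through.

5. Try purer nucleotides and shorter incubations. A shrinking 18-mer share supports read-through.

Only then calculate ΔΔG = −RT ln[(U/D)mutant/(U/D)wild type], and call it apparent, since these are product yields. Without 5′-end evidence, either U could be zero, so ΔΔG is undetermined. A blank γ-GTP lane also needs caution, because a start requiring abundant GTP may dilute the label beyond detection.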